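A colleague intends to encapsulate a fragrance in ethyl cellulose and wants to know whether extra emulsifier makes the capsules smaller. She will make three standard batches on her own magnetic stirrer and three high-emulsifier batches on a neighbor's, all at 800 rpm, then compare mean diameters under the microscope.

My concern is that the emulsifier and the stirrer change together. With PEG-PLGA microparticles, stirrers at an identical setting can give mean diameters roughly a third apart, for reasons still unsettled. That is known for just one pairing of models and may or may not carry over to ethyl cellulose. If it does, her design would credit the emulsifier with the difference, however tight her triplicates were.

She should make both recipes on her own unit, keeping the bar, beaker and addition method fixed. She should begin with three independent standard batches, size at least 200 capsules from each, and confirm that their means agree well within the smallest change she cares about. The neighbor's unit should contribute data only after three standard batches made there match hers just as closely.

Is using one stirrer certain to give a clean answer? No. It removes differences between units, but her batches could still scatter too much, which the standard triplicate will show. She should run that first and, if it agrees, make the high-emulsifier batches on the same setup.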